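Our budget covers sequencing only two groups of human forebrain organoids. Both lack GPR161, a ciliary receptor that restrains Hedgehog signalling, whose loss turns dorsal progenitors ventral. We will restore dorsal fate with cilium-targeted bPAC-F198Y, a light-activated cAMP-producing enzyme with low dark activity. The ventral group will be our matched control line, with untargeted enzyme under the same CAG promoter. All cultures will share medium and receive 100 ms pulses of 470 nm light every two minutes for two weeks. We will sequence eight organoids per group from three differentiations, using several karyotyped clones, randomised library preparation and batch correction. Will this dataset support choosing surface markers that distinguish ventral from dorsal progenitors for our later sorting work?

Your marker list depends on one group being dorsal and the other staying ventral, so I would start with what the control enzyme does. GPR161 restrains Hedgehog through cAMP and protein kinase A, which promotes formation of the GLI3 repressor. Your control also makes cAMP, and it receives the same light. Ciliary cAMP is more effective at suppressing Hedgehog, but that preference is not absolute, because cAMP diffuses and the cilium is open to small molecules at its base.

Suppose cytoplasmic production were only a tenth as effective per enzyme molecule. CAG drives strong expression, and the cell body has thousands of times the volume of the cilium, so the total enzyme could make up the difference. Phosphodiesterases will clear some cAMP, but you deliver about ten thousand pulses, and the enzyme remains active for seconds after each. Progenitors integrate Hedgehog signalling over time, and mutually repressive transcription factors can turn a modest shift into a stable fate change. Your control could therefore become partly or largely dorsal, leaving you comparing two similar populations.

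Dark activity matters less, since your cultures are illuminated anyway, although it means that simply keeping this line unlit would not guarantee a ventral reference. Light damage is unlikely to create false markers, because exposure is shared and occupies under a thousandth of the time. Clone and batch effects are reasonably covered by your replication, but no correction can recover a ventral population that is missing from the samples.

I would not rely on this dataset as designed. I cannot be certain the control will turn dorsal, but the risk is substantial with only two groups. Use GPR161 knockouts carrying a catalytically dead, cilium-targeted enzyme as your ventral group, under the same illumination. Before paying for sequencing, stain sibling organoids from both groups for NKX2.1 and PAX6, and proceed once they show clearly opposite identities. You will then have a sound basis for choosing candidate sorting markers.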